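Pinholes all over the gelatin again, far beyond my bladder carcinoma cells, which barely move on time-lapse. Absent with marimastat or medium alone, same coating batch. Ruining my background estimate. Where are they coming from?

My best bet is extracellular vesicles or membrane fragments shed by your cells, carrying MT1-MMP or bound gelatinases, which settle and digest the spot where they land. Your controls point to a cell-dependent metalloproteinase activity and argue against coating defects, and migration footprints are unlikely if the cells barely move on this same gelatin. Freely soluble enzyme would usually thin the gelatin evenly, though it could open up weak spots in the coat.

The other real candidate is cells that attached briefly, degraded and floated off, perhaps before filming began. Those tend to leave cell-sized clusters of holes, whereas vesicles should give scattered single dots. Check your existing movies first, since holes appearing where no cell has been implicate something in the medium.

To settle it, collect 24-hour conditioned medium and remove cells at 300 g for 5 minutes. Keep some, then spin the rest sequentially at 2,000 g for 10 minutes, 10,000 g for 30 minutes and 100,000 g for 70 to 90 minutes. Put the starting medium, each pellet resuspended to its original volume, and the final supernatant on cell-free gelatin overnight, with and without marimastat. Activity in the first pellet suggests debris, in the later pellets vesicles, and in the supernatant soluble enzyme. Without an ultracentrifuge, compare the medium before and after 0.1 µm filtration, remembering that small vesicles can pass. You can also stain the pinholes for MT1-MMP and the vesicle marker CD63, then see whether MT1-MMP knockdown removes them.

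For the next run, use a healthy, subconfluent culture, wash the suspension twice, seed sparsely and replace the medium once the cells attach. Shorten the assay to 4 to 6 hours if the signal allows. You can also plate in marimastat and wash it out to start, which clears loose cells and debris before they can digest anything.

Meanwhile, take your intact gelatin reference from the marimastat or medium-only wells, or use the local median intensity with pinholes masked out. Estimate false spots from the medium-only wells. Score degradation within cell outlines and report the distant pinholes separately, per cell-free area, because they are real proteolysis and may change much more with your treatments than degradation beneath cells does. Match cell density and incubation time, since that measure doesn't correct for how many cells are shedding.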